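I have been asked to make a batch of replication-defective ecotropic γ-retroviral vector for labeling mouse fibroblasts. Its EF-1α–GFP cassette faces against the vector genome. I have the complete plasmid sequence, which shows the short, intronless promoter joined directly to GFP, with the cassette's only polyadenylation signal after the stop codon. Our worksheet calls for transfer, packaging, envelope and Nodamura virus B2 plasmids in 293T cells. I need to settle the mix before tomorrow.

A hasty decision to drop B2 would probably cost me titer. Transcription from EF-1α runs against the genomic transcript, and the two RNAs can pair. The producer cells respond to that double-stranded RNA, and yield falls. B2 suppresses the response and recovers part of the loss.

When would I leave it out? That would be when an intron carrying an antisense polyadenylation signal sits just after the inverted promoter's transcription start. The opposing transcript then ends almost immediately, B2 has nothing to rescue, and including it can lower γ-retroviral titer.

My sequence shows the promoter running straight into GFP, with termination only after the coding region. The full opposing transcript will be made, so B2 has its usual job to do. I will follow the worksheet and use all four plasmids.

I expect green producers the next day. After harvest, I will dilute the supernatant onto mouse fibroblasts and choose wells under 20% positive. Transducing units per mL will be the positive fraction times cells seeded, divided by mL of supernatant.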